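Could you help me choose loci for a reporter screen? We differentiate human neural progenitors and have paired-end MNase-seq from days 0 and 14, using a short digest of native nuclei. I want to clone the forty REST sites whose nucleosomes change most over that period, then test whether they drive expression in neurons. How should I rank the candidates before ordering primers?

Bound REST sites can produce fragments of about 122–137 bp in short native digests, with some extending to nucleosome length. A ranking based on the customary 130–200 bp range could therefore reward changes in REST binding as though they were nucleosome changes.

Split the reads before ranking anything. Use 162–188 bp for flanking nucleosomes, sacrificing the 147 bp class, and score 122–137 bp as a separate central signal. This pattern has not been consistent across labs, so plot length against distance from the motif on the more strongly bound day. Make sure your nucleosome minimum lies above the central cluster.

With digestion matched and windows fixed, bin midpoints at 10 bp, smooth over three bins and divide by the regional mean. Cluster sites by central signal on the bound day, then compare those groups across days. Choose candidates from groups whose long-fragment positioning changes, as arrays may persist even when the centre nearly vanishes.

Before labelling any candidate as losing REST or a central nucleosome, run REST ChIP on both days and H3 ChIP after light and heavier digestion. Central H3 that declines with digestion suggests fragile nucleosomes, a particular concern if you add CTCF sites as controls.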